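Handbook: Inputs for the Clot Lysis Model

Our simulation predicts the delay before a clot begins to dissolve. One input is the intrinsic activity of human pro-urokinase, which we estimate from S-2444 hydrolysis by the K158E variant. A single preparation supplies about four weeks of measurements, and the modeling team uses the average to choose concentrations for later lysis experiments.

1. Keep newly dialyzed K158E in PBS, pH 7.4, plus 10 mM benzamidine. Urokinase appears to cut this plasmin-resistant variant after Glu158 during refrigeration, which would inflate the input and shorten predicted delays.
2. Pass one aliquot through size exclusion into plain PBS just before measuring, because remaining inhibitor biases rates downward.
3. Measure at once and discard the excess, since cleavage can resume.
4. Check for upward drift before averaging, as the activation evidence is sparse and four-week protection is unconfirmed. Replace drifting batches, and give the modelers an upper limit for blank-level rates.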